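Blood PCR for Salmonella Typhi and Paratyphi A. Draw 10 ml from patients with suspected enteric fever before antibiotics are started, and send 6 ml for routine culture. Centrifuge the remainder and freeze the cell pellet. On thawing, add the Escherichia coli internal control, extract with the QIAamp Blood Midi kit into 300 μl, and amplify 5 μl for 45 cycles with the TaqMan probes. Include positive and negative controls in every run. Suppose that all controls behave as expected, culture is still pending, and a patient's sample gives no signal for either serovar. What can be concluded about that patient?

My first question is how much blood actually reaches the reaction. I have 4 ml left after culture, and I amplify 5 of the 300 μl extracted, so even with perfect recovery I am testing about 67 μl of blood.

Bacteraemia in enteric fever is typically sparse, roughly one culturable organism per ml and often fewer. At that level I expect about 0.07 genomes per reaction, giving only a 6 or 7% chance of capturing one. For 95% detection I need about three copies per reaction, or 45 per ml. Dead bacteria and clumps could put genome counts above colony counts, but even a tenfold excess would leave me missing about half of such patients.

Do the controls help? They show that extraction and amplification worked, but cannot show that a Salmonella genome entered the tube, and 45 cycles cannot amplify an absent template. Culture samples 6 ml, about ninety times more blood.

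I can conclude only that neither serovar's DNA was detected in this aliquot. The patient could well have enteric fever and a positive culture. I would report that infection is not excluded, base treatment on clinical grounds and await culture, remembering that it also misses cases.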